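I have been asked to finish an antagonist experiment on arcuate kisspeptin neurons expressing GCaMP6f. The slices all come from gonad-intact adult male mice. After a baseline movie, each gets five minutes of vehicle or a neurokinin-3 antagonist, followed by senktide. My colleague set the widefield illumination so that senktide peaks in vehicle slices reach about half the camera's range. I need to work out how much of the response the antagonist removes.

Normally I would keep one illumination setting and compare ΔF/F0, which can fail when some animals have been gonadectomized. Their kisspeptin cells may rest severalfold brighter and hit the camera's ceiling when stimulated under light chosen for intact tissue. But all these males have their testes, so that source of unequal brightness is absent, and the unblocked response already fits comfortably. I will keep my colleague's settings, subtract background, compute (F − F0)/F0 from the predrug baseline, and compare antagonist with vehicle, accounting for which mouse supplied each slice.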